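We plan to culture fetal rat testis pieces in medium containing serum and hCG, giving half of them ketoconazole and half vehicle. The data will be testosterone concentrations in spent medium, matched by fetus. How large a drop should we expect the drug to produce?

Run both treatments with and without hCG before predicting a drop. Each reading reflects secretion in one particular medium, so dividing by its matched control gives suppression for that medium alone: S = 100 × (1 − treated/vehicle). Two media therefore require two estimates.

In human fetal testis cultured with serum, 1 µM ketoconazole lowers testosterone without hCG, while thin evidence suggests hCG can leave no clear drop. Labs' results differ, and in rats this is only a risk to test. Omit hCG if it shrinks S and controls keep secreting without it.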